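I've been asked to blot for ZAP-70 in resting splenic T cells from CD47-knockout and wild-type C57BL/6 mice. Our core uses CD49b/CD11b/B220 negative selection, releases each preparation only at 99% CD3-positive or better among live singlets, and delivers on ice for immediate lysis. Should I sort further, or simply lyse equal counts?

Activation by selection antibodies isn't a concern, since negative selection leaves the T cells unbound.

I do pause over trusting a tool to cover all its targets, because a missed subgroup persists unnoticed. One mouse Cre line, sold on marking two hindbrain segments, leaves part of the second untouched. This cocktail likewise misses immature NK cells lacking its three markers. They're more numerous in CD47 knockouts and divide in anti-CD3/CD28 cultures, which is why those experiments need CD3, CD4, CD8 and NK1.1 staining at both ends.

To dilute my signal, though, they must be plentiful or have time to grow. Every preparation is scored cell by cell, capping them at 1%, and nothing gets cultured. I'll skip the sort and lyse equal counts.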